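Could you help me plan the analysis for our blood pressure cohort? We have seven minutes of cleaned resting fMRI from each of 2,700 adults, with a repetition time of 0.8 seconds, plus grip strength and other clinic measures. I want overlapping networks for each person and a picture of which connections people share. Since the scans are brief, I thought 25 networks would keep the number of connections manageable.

Plan on 100–150 modes in stochastic PROFUMO (sPROFUMO), with 25 as a reference. Fewer edges sounds safer, but a coarse mode squeezes several distinct signals into one time course, probably creating spurious edges that differ across people. Larger fits keep the broad networks and add overlapping subcomponents. Expect sparser and far more consistent connectivity, even from seven minutes.

1. Smooth to about 5 mm FWHM, keep smoothness uniform across cortex and subcortex, and skip subject-level SVD reduction. Fit 25, 100 and 150 modes.

2. Confirm that the extra modes exist, because everything else depends on them. Classic PROFUMO can eliminate all but about 40, and changing version may not be enough. Correlate subject maps with group maps: below 0.1 suggests noise, and above 0.99 suggests reversion to the prior. Count non-empty, non-artefactual modes at both levels.

3. Match maps one to one across fits. Those paired with the reference are primary and the rest are secondary. Retain both sets and the edges between them.

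4. Calculate Tikhonov-regularised partial correlations, starting at 0.01. Apply z = atanh(r) and correlate upper triangles between participants.

5. Look for merged signals. Weight each person's data by a coarse map, reduce to five components by subject and then group PCA, and run temporal ICA on the concatenated time courses. Find each subcomponent's best-correlated mode in either fit. Most should favour the larger fit, though it also offers more candidates.

6. Repeat after regressing out the other coarse time courses. A swing toward the coarse fit suggests that secondary modes carry activity shared between networks.

7. Select the size by cross-validated prediction of grip strength, provided it stays out of your main analysis. The most consistent fit need not predict best.

8. Check whether shrinkage toward the group prior explains the agreement, since its contribution is unsettled. Recompute edges from time courses regressed without that prior, and verify that split halves still identify individuals.

Do not assume further gains beyond 150 modes.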